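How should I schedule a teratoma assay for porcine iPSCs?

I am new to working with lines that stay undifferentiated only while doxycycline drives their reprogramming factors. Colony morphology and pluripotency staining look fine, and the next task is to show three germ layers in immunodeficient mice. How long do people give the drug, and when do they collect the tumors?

The usual plan is a couple of weeks on doxycycline and a month or more off, but it assumes that engrafted cells can sustain themselves. Even established tumors may remain transgene-dependent and lose half their diameter within a week of withdrawal. A capable line can then look negative.

Let tumor size trigger the switch. Provide 2 mg/mL doxycycline in drinking water from injection until the mass nears 10 mm, respecting humane limits and allowing roughly seven weeks. Then give plain water, measure every day, and collect a week later. Collect early if the diameter halves or declines to 5 mm.

That short interval can be enough to detect βIII-tubulin, smooth muscle actin and SOX17. Check these alongside histology, counting only donor-marked cells.

Use six or more mice per group, as many may not develop tumors, and follow no-doxycycline controls equally long. The best withdrawal length is not established, so pilot longer intervals in additional animals if you need mature structures. Passing this assay does not prove complete reprogramming.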